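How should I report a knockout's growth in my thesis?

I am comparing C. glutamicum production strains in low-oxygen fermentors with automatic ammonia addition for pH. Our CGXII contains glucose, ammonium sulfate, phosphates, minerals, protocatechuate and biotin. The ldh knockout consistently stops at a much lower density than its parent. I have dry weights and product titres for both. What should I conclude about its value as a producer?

**Best answer:** It is tempting to report a redox defect and discard the strain, but your recipe lacks urea. Under these conditions, adding it can lift Δldh growth from around half the parent's to about equal. The evidence is narrow and the reason unsettled, so check with replicated runs of each strain at 0 and 5 g/L urea, identically stirred and aerated.

Meanwhile, shortlist by titre divided by dry biomass at one common time, watching absolute titre too. A sparse but productive culture may win once you restore its growth and compare both strains in fed-batch in that medium.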